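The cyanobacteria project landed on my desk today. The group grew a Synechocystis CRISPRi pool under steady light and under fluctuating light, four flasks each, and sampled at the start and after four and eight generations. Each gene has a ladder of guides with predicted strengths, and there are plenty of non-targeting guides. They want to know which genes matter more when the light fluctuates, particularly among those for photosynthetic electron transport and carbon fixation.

My key step is to test every gene at zero predicted strength, then merge those hits with the ones from area between curves. Carbon fixation genes may already be near the fitness floor with mild knockdown in steady light. If fluctuation makes them touchier still, only the bottom rungs of the guide ladder can show it. The rest of the curves will overlap, leaving almost no area.

What do I need for that? I'll use the eight-generation samples in both conditions, take log2 fold changes against non-targeting guides, and scale strength s from 0 to 1.

My model for each gene and condition will be f(s) = B/(1 + exp(−H(s − M))), for plateau B, steepness H and midpoint M. Pinning it to the origin would destroy the signal I'm after, so f(0) floats and M can fall below zero. I mustn't throw out flat, deeply depleted genes as failed fits, either.

Writing D(s) for fluctuating minus steady, my scores are mean D(s) and D(0). Where a ladder stops well short of zero, I'll use its lowest rung present in both conditions. A negative score means knockdown costs more under fluctuation.

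I'll bootstrap flasks and paired guides for 95% intervals. Either interval clearing zero is enough for candidacy, and false discovery adjustment covers both families together. The table gets the union, each gene's sign and the score that caught it. A tiny area disqualifies nobody.

Could the lighting shift everything? I'll plot each measure across conditions and judge departures from the trend, keeping unadjusted values because sensitive genes might truly move together.

Intercepts are fragile, so I'll look for agreement among several weak guides with counts above detection. Genes saturated everywhere go back to generation four or stay unresolved. I can't predict how much this will add. For the best candidates I'll request individual cultures with weak, strong and non-targeting guides, expecting separation with the weak guide and poor growth under both regimes with the strong one.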